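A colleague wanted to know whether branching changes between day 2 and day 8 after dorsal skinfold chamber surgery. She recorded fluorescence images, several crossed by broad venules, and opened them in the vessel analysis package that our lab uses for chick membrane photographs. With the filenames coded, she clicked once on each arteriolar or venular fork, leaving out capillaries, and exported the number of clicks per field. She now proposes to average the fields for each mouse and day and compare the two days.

A hasty review would reject these counts as inflated by software, and it would be mistaken. That concern applies when a model trained on chick membrane and fundus photographs finds the junctions in chamber images. Such a model can draw a mesh inside one broad vessel and mark a fork repeatedly, reaching around ten times a hand count while length looks reasonable. With counts of that kind, the widest vessels need inspecting first.

Here, however, she placed every marker herself. The package only added up her clicks, so no model had the chance to split a venule into a network. She also used a single inclusion rule and was the only rater, which keeps differences between observers out of the comparison.

Her analysis should go ahead as proposed. She should calculate junctions per unit area, average the fields for each mouse and day, and subtract day 2 from day 8 within each mouse. She can then report the mean change with its confidence interval, stating that capillaries were excluded.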